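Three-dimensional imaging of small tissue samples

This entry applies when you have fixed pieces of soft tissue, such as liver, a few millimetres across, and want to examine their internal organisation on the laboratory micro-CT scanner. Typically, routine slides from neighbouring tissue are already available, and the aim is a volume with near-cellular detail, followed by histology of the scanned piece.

1. Pilot unstained paraffin with narrow cores, long scans, drift correction and phase retrieval, because quick routine scans can miss faint cellular detail.
2. Check against stained sections of that core, because laboratories get mixed results, particularly with liver.
3. If contrast is inadequate, freeze-dry fixed, unstained tissue and scan it dry, because air outlines tissue more strongly than wax.
4. Record dimensions before and after drying, because volume can fall to about 30%, although architecture largely survives.
5. Rehydrate and embed for H&E and immunostaining beside a conventional control, because evidence is limited and covers only liver.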